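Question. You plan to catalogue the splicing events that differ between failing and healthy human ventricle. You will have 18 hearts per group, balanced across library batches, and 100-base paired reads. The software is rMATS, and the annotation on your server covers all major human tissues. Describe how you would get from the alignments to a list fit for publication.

Model answer. Batch effects are the usual concern, but the balanced design keeps them from being confounded with disease.

More important is that the candidates come from a catalogue much broader than the sample. When a program tests whatever a catalogue proposes, an absent item can probably collect evidence from present items that it partly resembles. The test then reports that counts changed, without asking whether the item exists.

Here the catalogue includes isoforms from brain, testis and elsewhere, which share exons and junctions with cardiac ones. Because rMATS builds events from annotation, these isoforms can lengthen the significant list considerably from identical reads. Some additions will be real, while others will describe structures that the heart never makes. Even P < 0.001 does not exclude all of those.

I would therefore run the same alignments twice, with the full annotation and with one restricted to isoforms supported in either group. I would match events by coordinates, allowing the two paths to swap labels, and flag those found only with the full annotation. Each path must then fit a transcript known to be present or, failing that, have split reads across every defining junction, with the groups pooled. Flagged calls that pass would stay. Since this filter is unvalidated, I would report the unsupported fraction for each run and confirm the key events by RT-PCR.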